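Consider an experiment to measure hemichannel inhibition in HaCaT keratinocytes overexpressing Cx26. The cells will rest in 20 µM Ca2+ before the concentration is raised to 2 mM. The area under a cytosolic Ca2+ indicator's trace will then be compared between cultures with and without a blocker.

The detail that matters is the 20 µM start combined with an area readout.

**1. What will that start do?**

It will abolish the broad wave that follows the initial spike when these cells start at 60 µM.

**2. Why does this matter if low Ca2+ opens hemichannels?**

The area depends heavily on the wave, so active channels will look weak and inhibition will be harder to detect.

**3. What should be done?**

In other cells, test both levels and choose one that retains the wave and best separates blocked from unblocked responses. In these cells, start at 60 µM.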